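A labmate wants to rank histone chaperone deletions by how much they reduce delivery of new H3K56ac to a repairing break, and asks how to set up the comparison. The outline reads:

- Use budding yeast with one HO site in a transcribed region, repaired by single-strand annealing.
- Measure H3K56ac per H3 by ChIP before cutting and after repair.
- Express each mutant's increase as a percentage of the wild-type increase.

This ranking would divide by noise. Wild type shows no increase, because sirtuin deacetylation keeps the mark from accumulating even as chromatin reassembles.

Establish the wild-type rise first, then test the mutants, splitting each culture with and without 25 mM nicotinamide. Sample closely from induction through repair, since even the treated signal is transient. Follow H3K56ac per H3 against each culture's precut value, near the break and at an uncut locus, and check that the drug leaves repair and H3 recovery similar. Compare strains on the break-specific rise, and score reassembly defects separately from total H3.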